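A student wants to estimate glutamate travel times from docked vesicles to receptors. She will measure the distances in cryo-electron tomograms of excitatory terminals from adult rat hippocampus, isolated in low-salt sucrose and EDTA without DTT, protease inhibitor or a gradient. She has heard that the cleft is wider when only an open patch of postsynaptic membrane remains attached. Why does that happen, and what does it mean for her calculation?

**1. What makes the open clefts wider?**

Nobody has established the reason. Open and sealed terminals might keep different adhesion molecules during isolation, or the cleft might swell in this buffer when the torn membrane loses its support. The difference itself does occur in her kind of preparation. Open clefts span around 40 nm, while terminals with a sealed postsynaptic compartment and intact cultured synapses both span slightly more than 30 nm. Those cultures come from newborn rats and are handled differently, so they do not fix the size of any excess over adult tissue.

**2. How would combining all terminals affect her answer?**

For a release site and a receptor at lateral offset x, the distance to the receptor's base is d = √(x² + w²), where w is cleft width. Characteristic diffusion time scales with d². Directly opposite the vesicle, a width one quarter greater therefore lengthens the time by more than half. The effect fades at large offsets, so the nearest receptors are most affected. Because about four terminals in five are open, their geometry would dominate a combined estimate.

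**3. What can she do without knowing the cause?**

She should first score each postsynaptic side as open or sealed, going by membrane continuity however healthy the density looks. Next she should measure w between consistent landmarks in about ten of each per isolation, ideally repeating this for three isolations in the same buffer. Recording x separately lets her see what the cleft contributes.

A reproducible open excess of several nanometers rules out treating those paths as native. Equal widths would mean she should not presume an excess in her samples. Either way, she needs intact synapses measured by her own procedure to detect changes that both classes share.

She should report distances by class, and calculate physiological travel times from intact synapses or from sealed terminals that agree with them.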